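How long must you wait before "nothing happened" means anything?

The drug Yoda1 draws water out of red cells within minutes in calcium-rich saline. In culture medium, probably because it contains less calcium, the change takes hours, and early samples suggest that the drug does nothing.

An hour is enough to see genes respond when fly neurons are stimulated by light. With potassium chloride, dissected brains need about ninety minutes, for reasons unknown, so the usual harvest misses much of the response.

Both judge a slow case at a fast case's pace.

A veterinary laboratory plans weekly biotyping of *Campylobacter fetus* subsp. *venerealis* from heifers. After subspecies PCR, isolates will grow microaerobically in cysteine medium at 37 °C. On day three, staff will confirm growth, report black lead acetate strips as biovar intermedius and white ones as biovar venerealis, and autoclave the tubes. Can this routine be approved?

Observation ends at one fixed point, so any later response is lost.

- **The borrowed interval** is three days, like the saline and light timings.
- **The laggards** are slow H₂S producers, like cells in medium or brains in potassium.
- **The mistaken verdict** is biovar venerealis, like "no effect".

Withhold approval. Even with good growth, a 72-hour negative doesn't establish biovar venerealis, as about a fifth of intermedius isolates look the same. Staff should report "pending" and reread on day five, when most of those turn positive. Persistent negatives need L-cysteine transporter PCR, with 714 bp meaning intermedius and 310 bp venerealis.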